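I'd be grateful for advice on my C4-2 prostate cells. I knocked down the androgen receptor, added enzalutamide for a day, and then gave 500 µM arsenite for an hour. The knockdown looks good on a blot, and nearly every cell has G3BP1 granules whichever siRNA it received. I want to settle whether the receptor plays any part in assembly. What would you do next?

Drop the arsenite to about 20 µM, which should trigger granules only in enzalutamide-sensitized cells. Beyond roughly 100 µM, cells assemble them equally well without the receptor, so your result leaves the question open. Treat 20 µM as a starting point: test 0, 10, 20, 50 and 100 µM for an hour in control-siRNA cells, taking the lowest that works after 24 hours of 10 µM enzalutamide but not after vehicle. Then compare knockdown and control with both agents. Look for a lag at 30–60 minutes that fades around 75, meaning slower assembly.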